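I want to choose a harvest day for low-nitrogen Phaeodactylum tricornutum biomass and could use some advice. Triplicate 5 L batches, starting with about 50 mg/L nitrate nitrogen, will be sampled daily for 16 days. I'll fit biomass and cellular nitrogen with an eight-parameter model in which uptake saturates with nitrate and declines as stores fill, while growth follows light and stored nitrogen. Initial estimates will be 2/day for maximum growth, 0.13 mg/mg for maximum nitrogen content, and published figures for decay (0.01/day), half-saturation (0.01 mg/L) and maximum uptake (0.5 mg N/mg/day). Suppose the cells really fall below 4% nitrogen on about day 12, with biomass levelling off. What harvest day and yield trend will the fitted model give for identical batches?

I'll start with the nitrogen budget. With 50 mg/L available, cells containing 13% nitrogen would account for all of it at about 0.4 g/L, and cells containing 4% would do so at 1.25 g/L, plus a little for nitrogen in the inoculum. Reaching that in twelve days takes roughly 0.1 g/L/day, which is reasonable for this alga. Nitrate should run out well before harvest, with later growth diluting the stored nitrogen.

Could the borrowed uptake constants spoil the prediction? The half-saturation value is 5,000 times below the starting concentration. Even if it were ten times higher, it would affect only the last trace of nitrate, which a few hundred mg/L of cells would clear in minutes to hours. Maximum uptake, at 0.5 mg N/mg/day, is about twice the most demanding combination of growth and content, 2 × 0.13 = 0.26, and much further above demand once self-shading slows growth. A modest error could shift the early filling of stores, but it would hardly change when biomass reaches 1.25 g/L. Daily samples may leave these two constants poorly determined without harming the harvest prediction.

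Decay deserves a separate look because it accumulates. At 0.01/day it removes at most about 11% over twelve days, and less in practice because much of the biomass forms late. A 50% error therefore changes biomass by only a few percent, most of which the fit will absorb. I am also predicting within the sixteen days observed, under the same conditions, so the measurements will constrain the curve far more than the starting guesses do.

I expect the fitted model to give a harvest on about day 12, or day 13 for a margin below 4% nitrogen. Biomass should rise quickly, slow after nitrate exhaustion and level off at roughly 1.2 to 1.4 g/L, or 6 to 7 g per full 5 L. Waiting until day 16 should add little yield and will lower average daily productivity.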